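A microscopist mapping a surface with a hovering pipette would naturally assume that the probe keeps a constant gap. In fact it rides lower over strongly charged areas, so a weakly charged layer on a highly charged support appears too thick. Measuring between identically charged surfaces removes the error. In general, a map of one property can acquire features from another that varies across the same ground.

Consider a worked case from RNA biology.

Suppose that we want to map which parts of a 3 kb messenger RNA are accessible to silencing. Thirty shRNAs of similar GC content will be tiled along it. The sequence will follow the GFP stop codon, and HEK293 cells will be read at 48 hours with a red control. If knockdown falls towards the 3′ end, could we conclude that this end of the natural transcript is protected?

As we move along this map, distance from GFP changes together with the local sequence. Fluorescence is our apparent height, and distance is our surface charge. Long inserts can understate knockdown, and sites farther from the junction tend to look weaker, possibly because of altered folding or translation that continues after cleavage. The supposed slope could thus belong to the reporter, and we would have discovered a protected region that the natural RNA lacks.

The pipette's gap can be calculated, whereas this trend is too irregular to subtract. Since one full-length reporter cannot be relied on to compare sites fairly, divide the sequence into overlapping fragments of about 400–650 bp. Clone each directly after the stop codon, and assay each hairpin on its own fragment with that fragment's controls. A slope caused by the layout should flatten. Because fragments may fold differently, test any remaining weak region in the native transcript before calling it protected.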